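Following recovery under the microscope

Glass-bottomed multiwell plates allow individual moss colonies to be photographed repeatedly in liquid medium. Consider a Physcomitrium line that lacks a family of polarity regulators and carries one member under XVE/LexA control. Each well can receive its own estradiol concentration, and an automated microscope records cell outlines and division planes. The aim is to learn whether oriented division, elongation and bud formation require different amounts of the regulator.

Frequent imaging cannot make up for missing concentrations. In wells, as on agar, rescue may run its entire course below 1 nM, and tenfold dilutions can jump over states that lie twofold apart.

1. Assign replicate wells to 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM β-estradiol. Add 5 nM and 1 µM wells to test the ceiling. Match the solvent and give wild type the same treatments.

2. If the null cannot supply protoplasts, grow the starting tissue with inducer, trying about 1 nM. Allow two days of regeneration, wash, and distribute. Solvent wells must return to the null phenotype, and wild type should remain unchanged.

3. Extract shape, division orientation, subapical cell length and caulonema frequency from the day-five images. Continue in ammonium-free medium at unchanged doses and count gametophores at four weeks. Keep liquid and agar scores separate, as their thresholds can differ.

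4. Inspect the 1 µM wells before concluding that induction has saturated or failed. Any gain in expression or rescue over 5 nM calls for another plate spanning 1 nM to 1 µM.

5. Harvest parallel cultures for RT-qPCR and divide transgene abundance by the combined abundance of all family members in wild type. A plateau need not reach that total. Conversely, stunted colonies may be overexpressing, so measure before adding more inducer.

6. Image partial knockouts as benchmarks of reduced activity, remembering that unusually frequent caulonemata can accompany partial rescue.

7. Order the processes by the first concentration that permits each. The images should decide this, because the lowest transcript levels may be barely detectable.

These starting concentrations derive from one ROP2 construct in one laboratory. Treat the first plate as a calibration, and arrange twofold steps around whichever transitions your own line shows.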